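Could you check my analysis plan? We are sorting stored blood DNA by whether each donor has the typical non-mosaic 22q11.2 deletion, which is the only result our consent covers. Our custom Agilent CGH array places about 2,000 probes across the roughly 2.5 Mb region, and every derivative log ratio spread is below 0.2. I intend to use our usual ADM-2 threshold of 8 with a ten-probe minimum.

Your usual settings are suitable. A strict threshold becomes costly when real variants cover only two to five probes. The score grows roughly as |mean log2 ratio| × √(probe count) / noise, so such variants may barely pass 6 and disappear at 8. Your only target covers about 2,000 probes at an expected ratio near −1, which puts its score in the hundreds. Lowering the threshold would just add small calls outside your question.

Run ADM-2 at 8 with the ten-probe minimum, keeping centralization and GC correction on. Classify a donor as a carrier when a loss covers the expected interval at about the single-copy level. Look at the region in every sample as you normally would, remembering that probes in its low-copy repeats may respond weakly and blur the boundaries. Check that a known carrier and a known non-carrier come out correctly, and confirm any reportable deletion by your normal independent assay, such as MLPA or qPCR. You need no additional filtering.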